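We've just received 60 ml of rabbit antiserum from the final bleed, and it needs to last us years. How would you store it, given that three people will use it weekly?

Keep most of it at -80 °C, where it should last many years, and work from small tubes in the fridge.

1. Spin out debris and freeze about 50 ml as 5 ml portions.
2. Freeze the rest as 100 to 200 µl aliquots in screw-cap tubes, splitting another portion when these run out.
3. Give each person their own aliquot with 0.02% sodium azide, kept at 4 °C for up to two or three months. Alternatively, add an equal volume of glycerol and keep it at -20 °C, using twice the volume.

Omit azide for live cells, and keep it out of HRP conjugate solutions. Since this bleed is irreplaceable, divide the stock between two freezers and save any preimmune serum with it.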